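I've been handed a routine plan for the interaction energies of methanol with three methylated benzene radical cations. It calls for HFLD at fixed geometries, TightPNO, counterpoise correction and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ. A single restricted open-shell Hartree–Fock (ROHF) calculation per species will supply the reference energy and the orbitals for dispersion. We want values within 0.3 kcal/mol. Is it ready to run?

Basis-set superposition is the obvious worry with weak complexes, but the counterpoise correction already deals with it. What catches my eye is that two independent parts of a sum are being made to obey a condition that only one of them imposes. That looks tidy, but a constraint can exclude something that the other part would have described, and tighter numerical settings won't put it back.

The condition here is a restricted determinant, and the part that needs it is dispersion. The Hartree–Fock interaction energy is free to be unrestricted (UHF). With water as the partner of an aromatic radical cation, ROHF leaves typical errors of about half a kcal/mol and UHF does better, possibly because it includes spin polarization. For methanol I can only suspect the same, and I can't say which way the error would run. Still, it could exceed our whole allowance.

I'll amend the plan first. The counterpoise-corrected reference term will come from UHF, and dispersion from quasi-restricted orbitals (QROs) derived from it. UHF is about as good on average for small radicals and carbenes too, and its failure in MP2 is no guide to HFLD. I'll inspect ⟨S²⟩ in each complex and each cation, bringing in ROHF and QRO totals if contamination is strong, with an excess of roughly 0.2 as a warning. Then I'll run one methanol complex with DLPNO-CCSD(T), which should show whether the amended recipe meets our target.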